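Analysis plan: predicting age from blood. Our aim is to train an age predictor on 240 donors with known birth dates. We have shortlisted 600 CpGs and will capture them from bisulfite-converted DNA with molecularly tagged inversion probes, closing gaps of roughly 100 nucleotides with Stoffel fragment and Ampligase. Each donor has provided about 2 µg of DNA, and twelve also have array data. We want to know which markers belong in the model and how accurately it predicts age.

The model can use only markers that are captured, so we will settle the gap fill first. Setting dNTPs from the polymerase's Km could leave us with few inserts, because correct circles compete with empty and chimeric products. We will start at 5–50 nM with a long, cool fill. Maximum demand, genome copies × targets × gap length, is about 3 fmol, well below the 125 fmol in 25 µL at 5 nM.

1. We will favor arms of about 28 nucleotides with low GC content and few CpGs, replacing CpG-dense targets where possible.
2. We will denature 100 ng of converted DNA with 25 pM of each probe, then hybridize for an hour at 54 °C and an hour at 50 °C.
3. Preheated mix will bring reactions to 25 µL containing 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. Filling will take 16 hours at 50 °C.
4. Support for these settings is thin and varies between labs, so we will first pilot the full panel at 5, 50 and 500 nM, crossed with 50 and 53 °C.
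5. Because library concentration includes empty circles, we will sequence the pilot. Reads will be classed as insert-containing, empty (under five bases between arms) or unrelated, and checked for arms from different probes.
6. Among conditions rich in inserts, we will adopt the one bringing the most targets to 20 reads.
7. We will collapse reads by molecular identifier and check methylation against the arrays.
8. We will train on consistently covered markers and report prediction error in held-out donors.

We will plan for roughly 300 usable CpGs, since about half of an unbalanced panel may fall short. If indispensable markers drop out, we will move them to multiplex amplicon sequencing.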